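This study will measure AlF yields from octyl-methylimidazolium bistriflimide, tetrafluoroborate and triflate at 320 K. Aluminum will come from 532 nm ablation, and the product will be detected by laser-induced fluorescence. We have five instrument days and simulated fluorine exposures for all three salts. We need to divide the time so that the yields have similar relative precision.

Allocation will rest on a preliminary response check, because exposure alone would shortchange triflate and overallocate time to tetrafluoroborate. Triflate produces a tenth to a fifteenth of the bistriflimide signal, while tetrafluoroborate roughly equals bistriflimide despite exposing much less fluorine.

On day one, we will alternate each salt with the bistriflimide at 42 J/cm². That fluence makes triflate quantifiable, with some possible loss of surface sensitivity. We will calculate r, the background-subtracted integrated signal divided by the reference signal, and compare it with the simulated exposure ratio. Unexpected discrepancies will prompt a purity check, but weak triflate alone will not.

For equal relative precision, shot counts scale as 1/r when signal counting noise dominates and as 1/r² when background noise dominates. A tenfold weaker signal thus needs about ten to a hundred times more shots. Blanks and repeats will identify which case applies.

Yields will not be reported as surface exposure without independent confirmation. The remaining four days will be divided according to measured r, with most provisionally reserved for triflate.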